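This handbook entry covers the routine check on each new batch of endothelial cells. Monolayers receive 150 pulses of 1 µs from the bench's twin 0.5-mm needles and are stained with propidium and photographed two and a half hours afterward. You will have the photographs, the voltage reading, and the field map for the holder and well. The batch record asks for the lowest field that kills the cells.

The natural first move, reading the map at the lesion edge, works here.

1. Keep the twin needles. Field-distorting cathode bubbles arise with pulses of roughly 100 µs upward, and ours last 1 µs.
2. Use the existing photographs, since they precede overnight lesion shrinkage.
3. Locate the edge beside the anode, perpendicular to the needle pair, because cells near the cathode may peel.
4. Multiply the field per volt there by the voltage, since field scales with voltage.
5. Confirm the value at a second voltage, because results vary across laboratories.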